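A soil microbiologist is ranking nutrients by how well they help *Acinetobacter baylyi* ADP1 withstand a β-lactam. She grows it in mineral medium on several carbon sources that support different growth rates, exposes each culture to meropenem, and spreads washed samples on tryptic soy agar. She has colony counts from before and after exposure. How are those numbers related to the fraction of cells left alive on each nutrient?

Let S be the fraction able to regrow in the treatment medium, and let q be the chance that such a survivor forms a colony. If untreated cells plate fully, her counts measure qS. Comparing two cultures gives

apparent protection = (S_slow/S_fast) × (q_slow/q_fast).

The second factor need not equal one, because wall-damaged cells can die on rich agar although they would recover in their own liquid. If q is a few percent for fast cultures and near one for slow cultures, protection is inflated by tens of times. Extra plates cannot reveal q, so she needs to detect survivors in the original medium.

A well holding v mL of a sample with λ viable cells per mL receives a Poisson number of them. It stays sterile with probability exp(−λv). If pᵢ of nᵢ wells grow at sample volume vᵢ, the log likelihood, apart from a constant, is

Σ[pᵢ ln(1 − exp(−λvᵢ)) − (nᵢ − pᵢ)λvᵢ].

Setting its derivative to zero yields

Σ[pᵢvᵢ/(1 − exp(−λvᵢ))] = Σnᵢvᵢ.

The solution λ is the most probable number (MPN), and its assumptions dictate the procedure.

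1. Killing must stop without a nutrient shift, so wash and resuspend each sample to its original volume in its own drug-free medium.
2. Both outcomes must occur, so make at least three tenfold series in that medium, extending to sterile wells.
3. Single cells must reach turbidity, so allow lag plus about 28 doublings at the growth temperature, limiting evaporation, until scores stop changing.
4. Solve for λ before and after treatment. Then S = λ_after/λ_before.
5. Plate the same suspensions. MPN divided by plate count estimates 1/q and should be near one before treatment. If it differs among nutrients afterward, rank them by MPN.

Each log₁₀ MPN has a standard error near 0.58/√n for n wells per dilution, so close rankings require many wells and independent cultures. Evidence for unequal q comes mainly from ampicillin-treated *E. coli*, and step 5 tests whether it applies here.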